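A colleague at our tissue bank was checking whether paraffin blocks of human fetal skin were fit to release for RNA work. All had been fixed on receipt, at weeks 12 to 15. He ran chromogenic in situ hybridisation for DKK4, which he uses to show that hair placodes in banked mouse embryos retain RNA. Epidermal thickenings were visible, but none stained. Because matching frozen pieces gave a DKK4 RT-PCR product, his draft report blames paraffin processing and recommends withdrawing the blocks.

Keep the blocks, because perfectly preserved ones would be expected to give this result. Human fetal placodes show essentially no DKK4 in situ unless the skin has been cultured, although they express other WNT targets. The frozen pieces do not implicate processing, since endpoint PCR can make a band from far less RNA than staining needs.

I recommend repeating the assessment as follows.

First, choose markers from human expression data, inspecting raw counts and the proportion of placode cells that are positive. Divide the positive fraction in placode by that in interfollicular epidermis, then multiply by the average log2 fold change. Genes scoring above 1.5 are worth staining.

Second, select uncultured blocks old enough to contain placodes. These emerge near week 10 in eyebrow and upper lip, week 12 in scalp, and weeks 13 to 14 in trunk.

Third, hybridise neighbouring sections for EDAR, FGF20 or SHH. This matters most for the release decision, because signal both identifies placodes and demonstrates surviving RNA.

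Fourth, if DKK4 is to stay in the report, test its probe on induced tissue. Keep fresh human fetal skin on filters at 37°C for about 20 hours in DMEM containing 5% fetal bovine serum, 250 ng/mL WNT3A and 500 ng/mL RSPO2. Give a second piece vehicle, and embed both as usual.

Fifth, stain four materials together with species-matched probes. Embryonic mouse skin should be strong, banked skin blank, vehicle explants faint and stimulated explants clearly brighter. With that pattern and EDAR-positive placodes, record DKK4 as below detection. Blank stimulated explants mean that the probe or stimulation needs attention first.

Do not substitute other mouse markers unchecked. Human placodes lack KRT17 enrichment, and SOX2 misses the earliest dermal condensates. The evidence on DKK4 is narrow and leaves room for trace or transient expression, so the report should rest on our own controls.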